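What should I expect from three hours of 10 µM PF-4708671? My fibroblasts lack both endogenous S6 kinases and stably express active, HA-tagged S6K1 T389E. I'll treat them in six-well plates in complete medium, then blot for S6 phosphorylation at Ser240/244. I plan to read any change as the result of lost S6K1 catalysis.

Best answer: People will warn you about compensation by S6K2, but your cells have none.

The subtler question is whether your tool removes only what you intend. A YAP mutation used to detach the transcription factor TEAD also weakens association with SRF, making TEAD seem necessary when it isn't. PF-4708671 ordinarily has a second consequence too. It drives up S6K1's Thr389 phosphorylation, which may explain why it lowers tubulin acetylation in PC3 cells.

That complication requires a threonine that can gain a phosphate. Your only S6K1 has glutamate there, so the site will be identical with and without drug.

Expect phospho-S6 to fall, and read that as inhibition. Normalise to total S6, compare with vehicle, and run it as planned.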